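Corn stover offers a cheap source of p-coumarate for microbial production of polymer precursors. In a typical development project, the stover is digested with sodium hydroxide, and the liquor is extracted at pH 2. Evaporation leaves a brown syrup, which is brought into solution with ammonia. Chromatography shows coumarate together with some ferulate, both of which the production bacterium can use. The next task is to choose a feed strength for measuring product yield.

A chromatogram of aromatics does not reveal how much base a syrup consumes. Strong acidification makes many acids extractable, and neutralizing each adds ammonium. A feed can consequently carry several cations per usable molecule, and the inhibition may cost more product than the ferulate supplies.

The quantity to establish is R = moles of ammonium / moles of usable substrate. Pure coumarate requires about one. If R is far higher, change the workup. Extract fresh liquor twice with ethyl acetate near pH 5.5, where stronger acids should largely remain behind. Back-extract repeatedly into plain water, concentrate that water, neutralize it and determine R again.

These conditions were devised for p-hydroxybenzoate from poplar and rest on little evidence. Grass aromatics partition differently, so assay coumarate and ferulate in both layers at each transfer before committing a batch.

The highest permissible substrate loading is approximately L / (R + b). Here L is the ammonium concentration the bacterium tolerates, and b is the net ammonium added per substrate by pH control. Both must be measured for the organism in use.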